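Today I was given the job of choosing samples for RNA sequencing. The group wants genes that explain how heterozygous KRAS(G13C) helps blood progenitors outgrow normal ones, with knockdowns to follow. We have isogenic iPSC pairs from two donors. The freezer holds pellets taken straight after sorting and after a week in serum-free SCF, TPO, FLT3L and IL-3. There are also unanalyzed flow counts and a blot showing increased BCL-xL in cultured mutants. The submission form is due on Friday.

Hold the submission until counts identify a medium in which the mutants actually do better. Our cultured pellets all saw IL-3, which can leave these mutants with lower yields than wild type. Their cycling and survival advantage is expected in SCF plus FLT3L. I could otherwise sequence a losing population and label its genes as drivers of growth. The blot does not reassure me, because BCL-xL can be raised in survivors while the population falls behind.

First I will analyze the old counts. Then I will sort fresh lineage-negative CD34+CD43+ cells from both pairs and plate matched numbers, so that less efficient progenitor formation by mutants cannot distort the comparison.

Each line gets seven days in SCF plus FLT3L, those two with IL-3, and all four cytokines. Spare cells go into single cytokines. Other groups have had mixed results and the donor evidence is thin, so I need to verify the direction in each pair.

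My yield calculation is viable events × beads added / bead events. I will take the mutant-to-wild-type ratio per condition and see whether IL-3 drives it under one. Independent differentiations must supply the effect size, since I have no established value to borrow.

Sister wells in lean and rich media will provide EdU, Annexin V/7-AAD and sub-G1 measurements. I will retain dying cells in the death analyses and confirm that these readouts explain the yields.

If the reversal holds, I will sequence cultured cells with and without IL-3, comparing genotypes within each donor so that background does not swamp the result. Freshly sorted pellets are low priority because their genotypes should look almost alike. Changes that accompany the mutant advantage become knockdown candidates.

Those knockdowns belong in lean medium. Any later drug screen may need rich medium for viability, with each genotype normalized to its own vehicle. Claims about patients' cells or other alleles will require retesting.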